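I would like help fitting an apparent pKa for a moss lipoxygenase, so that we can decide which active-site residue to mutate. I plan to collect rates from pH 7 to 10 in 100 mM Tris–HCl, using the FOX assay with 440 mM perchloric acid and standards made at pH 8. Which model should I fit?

Your Tris series crosses a range where the assay's own response changes. Cumene hydroperoxide reads about twice as high at pH 10 as at pH 8, excess acid notwithstanding, and a pKa fit would absorb any such trend. See whether your product does likewise. Assay fresh triplicates of one concentration at every pH, with one reagent batch and matching blanks, keeping signals linear and well above background. Where they differ, my first attempt at correction would be separate curves in the corresponding reaction buffers. Recalculate the rates, then choose your model.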